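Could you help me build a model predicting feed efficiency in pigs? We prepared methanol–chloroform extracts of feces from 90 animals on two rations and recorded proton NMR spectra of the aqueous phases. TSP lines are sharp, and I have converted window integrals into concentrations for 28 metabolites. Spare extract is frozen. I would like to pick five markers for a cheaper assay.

Check the concentrations before selecting markers. These extracts can retain broad background that adds to every integral above it, despite sharp TSP. Your model could select a weak peak for its background, and that marker would fail in the new assay. Normalization cannot remove an additive error.

1. Overlay the spectra at one scale. If the valleys at 1–5 ppm are flat and coincide, proceed to modeling. If they spread, test whether their heights track ration or efficiency, and continue below.
2. Ideally, remeasure everything after ultrafiltration through 3 kDa filters rinsed ten times (14,000 × g, 30 minutes, 4 °C).
3. Otherwise, filter aliquots from both rations. In each unfiltered spectrum, subtract from every point the minimum within ±175 Hz, then subtract the mean of the result's signal-free first sixteenth. Adjust that width to match the filtered baselines, and use one value throughout.
4. Reintegrate away from water, and select markers within cross-validation.

Keep candidates that hold at neighboring widths and in the filtrates. The correction's accuracy is unproven, so verify the final five by standard addition.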